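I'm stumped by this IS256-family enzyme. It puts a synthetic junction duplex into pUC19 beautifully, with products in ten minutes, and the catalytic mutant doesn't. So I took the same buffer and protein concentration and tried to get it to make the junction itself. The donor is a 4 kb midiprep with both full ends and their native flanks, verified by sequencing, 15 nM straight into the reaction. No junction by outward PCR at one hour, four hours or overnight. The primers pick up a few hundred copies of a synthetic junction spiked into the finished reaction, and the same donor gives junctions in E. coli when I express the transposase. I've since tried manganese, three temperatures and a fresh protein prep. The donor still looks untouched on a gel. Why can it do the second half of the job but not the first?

My best bet is that your donor is supercoiled, so cut it once in the backbone before adding the enzyme. An IS256-family transposase can favour a supercoiled target like pUC19 for integration, yet join its ends detectably only on linear donor. A junction also comes with its ends already paired, bypassing the hardest step.

I'd consider these causes, in order:

1. The topology is wrong. This may not hold for every family member, but one digest will test it, keeping both ends and their flanks intact. Plasmids in cells are less freely supercoiled, so your E. coli result doesn't rule it out. Relax another sample with topoisomerase I or a nicking enzyme.
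2. Methylation or prep contaminants interfere. Amplify the element with 200 bp flanks, or use repurified plasmid from a dam/dcm strain.
3. Pairing separate ends needs a different protein ratio, since the backbone competes for binding. Titrate 50 nM to 2 µM protein against 5 nM donor.
4. A host function is missing. Try HU or IHF, then cleared E. coli extract.

Run linearised, supercoiled, relaxed and amplicon donors side by side, cleaned identically, with the catalytic mutant for each. Cut the circular samples after stopping the reaction so that all amplify alike. Rescue by both cutting and relaxing implicates supercoiling, rescue by cutting but not relaxing suggests free DNA ends matter, and rescue by the amplicon alone suggests methylation or competing DNA. Sequence several clones of any product, because PCR can create false junctions.

Keep scoring by PCR, since a low yield of figure-eight won't show on a gel. Don't expect free circles either, as those require replication.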